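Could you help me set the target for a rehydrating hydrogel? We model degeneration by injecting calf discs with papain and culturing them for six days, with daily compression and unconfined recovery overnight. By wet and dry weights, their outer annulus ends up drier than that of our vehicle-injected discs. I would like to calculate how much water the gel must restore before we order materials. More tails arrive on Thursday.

First establish whether any water is missing. Cultured control annulus can swell while papain-treated annulus stays near native hydration, so matching your controls could overhydrate it.

On Thursday, randomize each tail's discs to day 0, vehicle and papain. Sample day 0 immediately, standardize washing, and measure water identically throughout. Estimate each cultured group minus day 0, with confidence intervals accounting for animal. Your target is papain's shortfall below day 0. If that interval lies within a preset negligible margin, there is no meaningful deficit. Swelling findings vary between labs, so check yours before ordering.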